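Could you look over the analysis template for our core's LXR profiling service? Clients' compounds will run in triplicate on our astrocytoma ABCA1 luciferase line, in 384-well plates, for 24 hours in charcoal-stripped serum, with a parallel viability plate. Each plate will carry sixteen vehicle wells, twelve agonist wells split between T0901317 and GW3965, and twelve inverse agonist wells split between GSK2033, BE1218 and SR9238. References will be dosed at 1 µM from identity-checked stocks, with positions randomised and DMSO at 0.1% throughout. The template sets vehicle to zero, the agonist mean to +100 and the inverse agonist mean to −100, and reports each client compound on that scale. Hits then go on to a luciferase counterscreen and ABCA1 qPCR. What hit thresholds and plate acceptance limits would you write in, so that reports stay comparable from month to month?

The negative half of the scale is where I would expect comparability to break down. Randomised positions, matched DMSO and checked stocks deal with the usual plate artefacts, while the viability plate and counterscreen should catch toxicity and luciferase inhibition. Both agonists should give strong induction at 1 µM, so their pooled mean is a reasonable anchor even if their maxima differ somewhat.

Inverse agonists, however, need basal activity to suppress. Stripped serum supplies little activating ligand, and unliganded LXR already holds corepressors at ABCA1, so vehicle may sit close to the floor. The three references may also differ in efficacy in this line, and one could be inactive or even raise the signal, whatever its label. I cannot predict the window, but the template would call it −100 however small it was. If the references lowered signal by 20% one month and 40% the next, a client compound giving a constant 10% drop would move from −50 to −25. Follow-up qPCR would not correct those reported values.

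Keep the agonist scale, but replace the −100 anchor by reporting decreases as a percentage of vehicle signal, with each inverse agonist shown separately. Before fixing limits, run reference plates on three separate days in your service serum lot to confirm each compound's direction and window. Provisionally, I would require a vehicle coefficient of variation of at most 15%, agonist induction of at least threefold and an agonist Z′ of at least 0.5. Call activation at +30 or more and suppression at a drop of 30% or more, each also exceeding three vehicle standard deviations in at least two replicates, with viability of at least 80%. Report suppression only on plates where a reference confirmed in those runs itself clears that threshold, and otherwise mark inverse agonism as not assessable.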